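Dear student,

Tetramethylpiperidine has four methyl groups crowding its nitrogen, so chemists expect it to act only as a base. Yet when they make a guanidine from a secondary amine, it attacks the intermediate meant for that amine and lowers the yield. A tertiary base, unable to form a lasting adduct, is harmless even in excess.

A supposed spectator can thus take a share of something scarce, and its concentration alone won't tell you how much. Consider your plan.

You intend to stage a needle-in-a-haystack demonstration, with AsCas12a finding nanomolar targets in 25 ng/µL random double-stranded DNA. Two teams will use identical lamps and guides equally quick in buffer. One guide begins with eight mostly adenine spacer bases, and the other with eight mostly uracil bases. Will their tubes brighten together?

Your scarce intermediate is the loaded enzyme, and your interfering spectators are stretches with a PAM and matching seed. They only borrow the enzyme, but the delay could persuade one team that it had pipetted badly. You can't exchange the haystack as a chemist exchanges bases, so look to the guides.

I expect the uracil team to lose. Although both face the same expected number of decoys, uracil-rich seeds tend to be slowed severalfold, and purine-rich, low-GC seeds only about 1.5-fold. Why remains unproven. Give both teams seeds with at least five purines in eight, mainly adenines. Then rehearse in triplicate with the haystack present, subtract no-target controls, and pair guides whose half-times agree.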